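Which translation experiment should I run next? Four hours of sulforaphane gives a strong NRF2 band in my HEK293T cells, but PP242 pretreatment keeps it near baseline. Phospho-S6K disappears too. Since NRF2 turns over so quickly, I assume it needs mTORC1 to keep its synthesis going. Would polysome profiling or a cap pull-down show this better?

Try reproducing the block with Torin1 first. In HEK293T cells, PP242 can prevent NRF2 induction while Torin1, rapamycin and starvation spare it, so rapid turnover doesn't establish a need for mTORC1.

Run all four treatments and vehicle, with and without sulforaphane, matching Torin1 to PP242 for phospho-S6K and phospho-4E-BP1 suppression. Test each loading-normalized NRF2 increase against vehicle's. If only PP242 blocks, it is probably acting off-target. If Torin1 also blocks, confirm genetically. The evidence is limited and labs disagree, so let your own comparison decide whether either translation assay is worthwhile.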